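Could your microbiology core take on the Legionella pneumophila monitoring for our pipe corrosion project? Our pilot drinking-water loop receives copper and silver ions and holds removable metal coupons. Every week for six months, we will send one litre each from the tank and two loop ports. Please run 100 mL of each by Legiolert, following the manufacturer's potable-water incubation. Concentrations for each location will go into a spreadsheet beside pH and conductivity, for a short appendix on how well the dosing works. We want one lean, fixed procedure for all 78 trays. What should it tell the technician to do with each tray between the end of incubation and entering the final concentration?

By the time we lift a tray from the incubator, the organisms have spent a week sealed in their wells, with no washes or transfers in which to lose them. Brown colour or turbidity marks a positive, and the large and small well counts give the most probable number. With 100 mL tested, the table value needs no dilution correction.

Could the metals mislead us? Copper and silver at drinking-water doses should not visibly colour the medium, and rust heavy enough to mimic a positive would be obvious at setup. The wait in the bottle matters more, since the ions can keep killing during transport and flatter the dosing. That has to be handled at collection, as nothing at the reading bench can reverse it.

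So far we have assumed that whatever grows in a well is L. pneumophila. The medium is selective, but other bacteria can sometimes give the same signal. Across unrelated samples that might be scattered error. Here we return to the same three outlets every week, so an interfering organism settled in one of them could inflate every tray from that point and look just like Legionella surviving the dosing.

A sterile blank would not expose it, and a true positive from the tank would not vouch for either port. Nor would early checks cover six months of changing biofilm. We cannot predict whether this loop harbours such an organism, but testing the well contents will tell us, provided we still have the tray.

Have the technician record large and small positive well counts as presumptive. Before autoclaving any positive tray, sample about five randomly chosen positive wells, including both sizes, under BSL-2 containment for L. pneumophila-specific PCR. If all confirm, enter the table MPN/100 mL, with full trays marked above range. Otherwise, test the remaining positives and recalculate from confirmed wells. Enter all-negative trays as below 1.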